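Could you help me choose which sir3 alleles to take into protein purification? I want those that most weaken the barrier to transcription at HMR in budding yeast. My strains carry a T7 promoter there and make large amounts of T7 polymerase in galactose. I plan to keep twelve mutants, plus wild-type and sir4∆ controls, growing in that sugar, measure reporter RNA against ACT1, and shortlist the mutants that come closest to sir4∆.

Change the cultures before ranking anything. In continuous galactose, even wild type sits only about 2.5-fold below sir4∆, leaving little room to separate alleles. Two hours after induction, it sits about 200-fold below. The reason is unknown.

Grow every strain in selective 2% raffinose to about OD600 0.7, add galactose to 2%, and harvest at two hours, confirming strong sir4∆ signal. Divide normalized sir4∆ RNA by each strain's value. Trust continuous cultures only if they reproduce these ratios. Purify the proteins whose alleles show the least repression at two hours, and report that time.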